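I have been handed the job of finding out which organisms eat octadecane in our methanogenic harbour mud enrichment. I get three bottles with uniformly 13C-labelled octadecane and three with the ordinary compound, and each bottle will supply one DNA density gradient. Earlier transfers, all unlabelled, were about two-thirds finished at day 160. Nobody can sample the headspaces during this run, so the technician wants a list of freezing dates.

Normally I would freeze everything on day 160, but that could catch the labelled bottles barely started. Fully labelled hexadecane can be degraded many weeks late, despite carbon's small kinetic isotope effect. Evidence is thin, and octadecane may differ, so I need dates covering both possibilities.

I will request days 144, 160 and 184 for the controls, and a later, wider spread of 168, 224 and 272 for the labelled bottles. Before extracting DNA, I will measure residual octadecane, which will reveal any delay, and pair bottles by the fraction consumed, whatever their ages.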